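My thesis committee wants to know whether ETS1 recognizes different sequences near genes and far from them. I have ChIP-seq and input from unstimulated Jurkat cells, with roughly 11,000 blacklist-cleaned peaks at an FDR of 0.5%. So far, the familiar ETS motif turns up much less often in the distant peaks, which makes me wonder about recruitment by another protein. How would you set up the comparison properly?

False peaks could be diluting your distal motifs. Even a strict FDR can leave a quarter or more of calls in closed chromatin, chiefly far from promoters, where ETS1 binding is unlikely to be confirmed. Intersect each peak's best 250 bp window with DNase-sensitive regions from Jurkat or primary T cells. Then repeat the separate promoter and distal searches using only the overlapping peaks. The benefit varies between datasets, so inspect the excluded set too. If it is motif-rich or frequently passes ChIP-qPCR, question the map or the exclusion.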